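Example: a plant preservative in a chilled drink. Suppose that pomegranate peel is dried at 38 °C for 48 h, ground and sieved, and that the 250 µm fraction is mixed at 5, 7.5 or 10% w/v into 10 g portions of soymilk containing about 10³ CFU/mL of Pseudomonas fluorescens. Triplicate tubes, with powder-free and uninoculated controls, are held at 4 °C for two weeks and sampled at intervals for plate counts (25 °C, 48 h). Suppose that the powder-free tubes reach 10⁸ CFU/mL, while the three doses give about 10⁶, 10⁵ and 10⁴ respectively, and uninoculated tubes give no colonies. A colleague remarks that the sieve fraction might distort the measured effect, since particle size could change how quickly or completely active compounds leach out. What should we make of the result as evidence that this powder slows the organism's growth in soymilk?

Let's imagine that our conclusion turned out wrong despite clean controls, and ask which step could have fooled us. Could it be the sieving? Particle size does affect leaching, so another fraction might give a different potency. But incomplete release would only understate what the peel can do, and it cannot create inhibition. Particles this small also have ample time to leach over two weeks.

The step our controls can't see is recovery on the plate, because only treated samples bring peel along with the bacteria. Could carried-over tannins suppress colonies? At 10⁴ CFU/mL, we would typically spread 0.1 mL of a tenfold dilution. That carries the equivalent of 1 mg of powder onto roughly 20 mL of agar, about 2,000 times below the tube concentration. The lower doses are diluted further still, so carryover is very unlikely to explain the gaps.

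Tannins might also clump cells with soy protein, making several cells count as one. However, we would need roughly 100 to 10,000 cells per colony after mixing and dilution to explain the whole effect. A severalfold undercount is plausible, but one that large is not. Treated counts near 10³ at the first sampling would further argue against immediate trapping.

We can therefore take this as good evidence that the powder slows net growth of P. fluorescens in soymilk at 4 °C, leaving counts about two, three and four logs below the control as the dose rises. Even at 10%, the population grows roughly tenfold. The sieve fraction simply defines the preparation to which those numbers apply.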